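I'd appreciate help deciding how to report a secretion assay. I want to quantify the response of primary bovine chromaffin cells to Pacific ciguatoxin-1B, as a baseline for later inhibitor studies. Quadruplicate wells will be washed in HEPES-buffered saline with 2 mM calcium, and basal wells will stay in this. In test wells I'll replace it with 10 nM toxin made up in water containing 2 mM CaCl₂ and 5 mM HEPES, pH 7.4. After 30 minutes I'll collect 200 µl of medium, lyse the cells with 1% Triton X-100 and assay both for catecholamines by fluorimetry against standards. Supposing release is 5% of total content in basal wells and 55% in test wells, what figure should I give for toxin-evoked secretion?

Let's follow a chromaffin cell through the solution change. During the wash it sits in saline at roughly 300 mOsm, balanced against its cytoplasm, and in a basal well it stays that way. In a test well, we replace that saline with water containing 2 mM CaCl₂ and 5 mM HEPES. We get about 6 mOsm from the calcium chloride and roughly 7 from the buffer and its counter-ions, so the outside has suddenly fallen to about a twentieth of normal osmolarity.

Water rushes in within seconds. To reach balance, the cell would have to swell to many times its volume, far beyond what its spare membrane allows. Over the next few minutes we expect many cells to rupture, and their granules, which are also osmotically sensitive, to spill their contents. The fluorimeter reads these leaked catecholamines just as it reads secreted ones. Could leakage be large enough to matter? We would need about half the stores to escape to explain the entire difference, and 30 minutes in nearly pure water could readily do that.

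Now let's ask what the toxin can do meanwhile. Ciguatoxin promotes opening of voltage-gated sodium channels, and secretion follows sodium entry, depolarisation and a rise in calcium. We have removed almost all the external sodium, so even a surviving cell has largely lost that route. We would probably see similarly high release with the toxin left out.

So we cannot give any figure for toxin-evoked secretion from these wells. The subtraction gives 50% of total content, but that most likely reflects hypotonic lysis and would be a misleading baseline for inhibitors. We should repeat the assay with the toxin in the same calcium-containing saline as the basal wells, match the vehicle, and check that lactate dehydrogenase release stays low. We can then report test minus basal release as a percentage of total content.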